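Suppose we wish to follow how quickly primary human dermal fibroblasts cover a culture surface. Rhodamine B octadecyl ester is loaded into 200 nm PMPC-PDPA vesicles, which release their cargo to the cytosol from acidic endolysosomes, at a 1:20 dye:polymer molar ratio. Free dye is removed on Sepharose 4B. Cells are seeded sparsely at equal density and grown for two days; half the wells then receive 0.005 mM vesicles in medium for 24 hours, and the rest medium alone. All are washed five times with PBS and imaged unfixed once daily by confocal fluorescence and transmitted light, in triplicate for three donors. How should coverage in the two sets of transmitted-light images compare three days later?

Tracking growth with a membrane dye is an approach established on robust, dividing cell lines. It relies on cells tolerating the label, diluting it at division and withstanding occasional illumination. Vesicle delivery also requires active endocytosis and acidic compartments. Primary dermal fibroblasts have these properties, although they divide more slowly and stop at confluence.

The first concern is that the dye or its delivery could injure the cells. Taking 0.005 mM as the polymer concentration, the medium contains at most about 0.25 µM dye. A lipophilic cation can accumulate in membranes and disturb mitochondria, but this is a modest staining dose, with free dye removed and exposure limited to one day. PMPC presents a well-tolerated phosphorylcholine surface, and PDPA becomes charged mainly on acidification, where vesicle disassembly transiently permeabilises the compartment. Cells routinely repair such limited damage. With a doubling time of roughly 30 hours, a 20% shortfall in cell number after three days would require growth to slow by roughly 13% throughout, or a fifth of the cells to be lost at loading. Neither is likely at this dose.

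The second concern is phototoxicity, since only the labelled cells contain a strong absorber of the excitation light. Prolonged or intense scanning could slow growth in the imaged fields, but one brief session a day at ordinary laser power should do little. The five washes may dislodge a few cells, but they apply equally to both sets, and transmitted light shows cells regardless of how much dye they retain.

Coverage three days later should therefore be essentially the same in treated and untreated wells, having increased in both, with differences between donors probably exceeding any effect of labelling. If both sets are near confluence by then, the earlier daily images will give the more sensitive comparison of rates.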